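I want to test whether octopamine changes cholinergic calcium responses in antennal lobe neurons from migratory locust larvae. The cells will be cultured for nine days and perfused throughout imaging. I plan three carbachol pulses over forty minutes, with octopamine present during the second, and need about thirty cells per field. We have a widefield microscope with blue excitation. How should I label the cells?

Best answer: Most people would worry first about the acetylcholinesterase on these cells destroying the agonist, but carbachol resists it. I would think harder about comparing early and late readings from a probe that has to stay in one compartment throughout. Cells control where a molecule goes, and whatever lies outside its place of work appears inactive. Guide RNAs for the RNA-cutting protein Cas13 show this: made from the customary promoter, they remain mostly in the nucleus, so good guides seem poor against cytoplasmic targets.

For thirty cells at once you'll want a membrane-permeant AM-ester dye, and its place of work is the cytosol. Cultured locust neurons quickly pack several common ones into internal compartments and pump them out. With a recipe from another insect, you could get almost no signal, or a dwindling one that hides enhancement and makes octopamine look inhibitory.

Begin with Cal-520 AM, which is known from experience to load these cells well. Wash for 10 minutes in L15 with 10 mM HEPES at pH 7.3, then load at 8 µM in that medium for 90 minutes at 30 °C. Pilot the whole forty minutes, looking for even, steady fluorescence without bright specks. Add 5 µM calcimycin early to some dishes and late to others. This ionophore admits calcium without receptors, so a weak response points to the dye. If only the late response is weak, shorten the session or adjust loading before testing octopamine.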